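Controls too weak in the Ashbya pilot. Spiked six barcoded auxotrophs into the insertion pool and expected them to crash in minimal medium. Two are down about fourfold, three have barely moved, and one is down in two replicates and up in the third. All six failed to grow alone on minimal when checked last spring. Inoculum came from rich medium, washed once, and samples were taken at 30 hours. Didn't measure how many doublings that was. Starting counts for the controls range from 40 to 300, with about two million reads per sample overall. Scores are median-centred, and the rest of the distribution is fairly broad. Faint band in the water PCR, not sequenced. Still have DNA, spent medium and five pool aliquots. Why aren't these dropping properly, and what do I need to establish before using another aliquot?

Most likely there were too few doublings, with nutrient carryover or cross-feeding sustaining the auxotrophs. Low counts could explain the inconsistent one. Before thawing more:

1. Check the counting. Repeat duplicate PCRs with fresh reagents and sequence them alongside the original water product, since contaminating barcodes can mask dropout.
2. Recheck all six strains' barcodes and growth on minimal, supplemented minimal and filtered spent medium with fresh nutrients. Growth on minimal suggests carryover or a faulty stock, while rescue by spent medium suggests shared nutrients.
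3. Measure parental doublings by dry weight under pilot conditions. Two doublings allow only fourfold depletion.

Then wash three times, inoculate more thinly, and allow six to eight doublings with one transfer, targeting 1,000 starting reads per control. If cross-feeding persists, switch to auxotrophs that spent medium doesn't rescue.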